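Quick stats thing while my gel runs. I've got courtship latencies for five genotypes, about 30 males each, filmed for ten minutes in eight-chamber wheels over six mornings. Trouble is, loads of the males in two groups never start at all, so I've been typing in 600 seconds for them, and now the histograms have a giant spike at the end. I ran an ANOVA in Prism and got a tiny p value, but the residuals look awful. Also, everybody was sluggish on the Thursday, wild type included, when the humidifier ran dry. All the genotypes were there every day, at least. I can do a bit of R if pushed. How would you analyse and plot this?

Treat it as survival data, with Kaplan-Meier curves and a Cox model stratified by day. Your 600s are censored observations, meaning you only know the latency exceeded ten minutes, so drop the ANOVA. No transformation will remove that spike.

1. Make one row per male, with genotype, day, wheel (a unique ID for each run), latency and courted. Courted is 1 if he started, and 0 with a latency of 600 if he didn't.

2. Plot the cumulative percentage courting against time, one curve per genotype. Prism's Survival table does this, showing both how quickly males start and how many do.

3. Fit the model in R, substituting your control's name for WT:

```r
library(survival)
d <- read.csv("courtship.csv")
d$genotype <- relevel(factor(d$genotype), ref = "WT")
fit <- coxph(Surv(latency, courted) ~ genotype + strata(day), data = d)
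summary(fit)
cox.zph(fit)
```

4. Keep Thursday. Stratifying compares males within each morning, which absorbs the general sluggishness because every genotype was there. Rerun without it as a check, and mention the humidifier in the methods.

5. Report the overall likelihood ratio test, then your planned comparisons as hazard ratios with 95% confidence intervals and Holm-adjusted p values. A ratio of 0.3 means males yet to court start at 30% of the control rate. Give the number courting and the Kaplan-Meier median too, writing "not reached" where fewer than half started.

If a genotype has no courters at all, its Cox estimate will blow up, so use a stratified log-rank test (survdiff with the same formula). If cox.zph flags a problem or the curves clearly cross, compare restricted mean latencies up to 600 seconds with survRM2.

Before closing the videos, check that the non-courters walk normally, since a sick or sluggish male also gives a long latency.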